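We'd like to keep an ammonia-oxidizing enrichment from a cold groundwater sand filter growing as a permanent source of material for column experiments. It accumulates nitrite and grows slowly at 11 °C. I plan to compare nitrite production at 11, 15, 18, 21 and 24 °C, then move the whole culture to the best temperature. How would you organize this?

Treat the first winner as provisional. In pure culture, a cold-adapted soil archaeon can make nitrite fastest at a temperature where it then weakens with each transfer. That is untested for your enrichment, but you need growth that lasts.

Leave the stock at 11 °C while you subculture triplicates at the fastest and next warmer settings. Begin with three passages altogether, using 20% inocula at 600–700 μM nitrite. Compare semi-log slopes, replacing any steadily slowing setting with a cooler one. Then move the stock to the fastest temperature whose rates stay level.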